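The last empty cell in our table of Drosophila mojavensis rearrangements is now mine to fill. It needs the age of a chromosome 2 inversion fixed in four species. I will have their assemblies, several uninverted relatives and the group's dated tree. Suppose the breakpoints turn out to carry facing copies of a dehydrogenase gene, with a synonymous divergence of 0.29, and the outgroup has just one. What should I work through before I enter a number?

The quick answer would be 0.29 divided by twice the neutral rate, or about 13 million years. But that assumes the inversion made the second copy. In Drosophila, a gene can duplicate after the outgroup departs and only later be split from its partner by an inversion, leaving copies that overstate the inversion's age. The case for that gap stands on synonymous divergence in one gene pair alone. Still, a single outgroup copy cannot order the events, so I need a date that does not depend on their order.

The tree comes first, then. I will find the common ancestor of the four carriers and their split from the nearest species without the inversion. Say those nodes are at 5 and 8 million years. The inversion normally belongs between them, and my answer will be as good as those two dates.

Next I need an inventory of what is duplicated. I will compare the breakpoint regions with each other and with an uninverted genome, beginning with BLASTN at word size 7 and an E-value of 1e-3. Any extra duplicated segment gets its own date, since one inversion can carry duplicates of different ages. On this chromosome, segments made by staggered breaks do agree with the phylogeny.

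For each pair I will use T = K/(2r), with K the divergence and r = 0.0111 substitutions per site per million years. Segments are dated from noncoding sites. The dehydrogenases are dated from synonymous sites, once a gene family tree shows that both are co-orthologs of the outgroup gene. Only a date that fits between my two nodes becomes a working estimate.

I will also look at the nearest noncarrier. Orthologs of both dehydrogenases side by side would establish that the duplication came first, whereas one copy would leave it open. I would keep the bracket in either case, because it also holds if the clock is at fault.

With these figures, I will enter 5 to 8 million years in the cell and footnote 13 million as the estimated age of the dehydrogenase duplication.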